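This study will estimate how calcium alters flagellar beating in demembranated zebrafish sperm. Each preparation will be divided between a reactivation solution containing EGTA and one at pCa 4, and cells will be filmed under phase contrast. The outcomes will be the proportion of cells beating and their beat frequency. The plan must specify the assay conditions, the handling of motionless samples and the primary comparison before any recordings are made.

The primary comparison will use one ATP concentration that supports beating in both solutions. Selecting it from EGTA recordings alone would be misleading. In this system, ATP above 50 µM produces faster beating in EGTA and a lower reactivated fraction. The decline is more severe at pCa 4, where 150–200 µM can eliminate the beating that persists at 50 µM.

1. All samples will share a buffer of 30 mM HEPES-NaOH, pH 7.2, containing 5 mM magnesium sulfate, 50 mM potassium acetate and 1 mM DTT.
2. Sperm will be taken up in 5 µl PBS, and 1 µl will be diluted into 20 µl of buffer with 0.1 mM EGTA and 0.5% NP-40. This stock will stay on ice and be used within one hour of collection.
3. Each reaction will receive 1 µl of stock and 10 µl of buffer containing 0.5% NP-40, 50 µM ADP and either 0.1 mM EGTA or 0.1 mM calcium chloride. Both arms will be run at 50, 100, 150 and 200 µM ATP. ADP is included to reduce frequency variation in EGTA.
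4. Movies will be acquired at 100 frames per second. The reactivated fraction will be the number of beating cells divided by all cells scored.
5. Frequency will be calculated from beating cells only. A motionless sample will contribute a fraction of zero and no frequency value.
6. Stillness in calcium at high ATP will not justify excluding a preparation or concluding that calcium alone prevents beating. It will be reported as the response to that combination.
7. Calcium effects will be calculated within preparations at matched ATP, without pooling across concentrations.

The higher ATP levels will be presented as secondary results. The primary estimate will be the paired difference between pCa 4 and EGTA at 50 µM ATP with 50 µM ADP.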